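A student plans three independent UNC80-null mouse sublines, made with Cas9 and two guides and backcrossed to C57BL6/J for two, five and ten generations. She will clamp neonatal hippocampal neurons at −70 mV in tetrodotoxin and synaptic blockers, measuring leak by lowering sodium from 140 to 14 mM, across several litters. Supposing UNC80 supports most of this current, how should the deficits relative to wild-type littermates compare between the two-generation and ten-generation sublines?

The deficits should be about the same, with null neurons from both sublines losing most of their sodium-dependent leak current relative to wild-type littermates. UNC80 is needed for normal NALCN channel function, and a null allele stays null however often it is backcrossed.

The two-generation subline could retain more Cas9 off-target mutations, but these are unlikely to matter. Unlinked mutations segregate independently of Unc80, so across several litters they occur in nulls and controls alike. A misleading mutation would have to be both linked to Unc80 and able to alter this particular current, which is improbable, especially in independently made sublines. Residual background differences should add only a little scatter.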